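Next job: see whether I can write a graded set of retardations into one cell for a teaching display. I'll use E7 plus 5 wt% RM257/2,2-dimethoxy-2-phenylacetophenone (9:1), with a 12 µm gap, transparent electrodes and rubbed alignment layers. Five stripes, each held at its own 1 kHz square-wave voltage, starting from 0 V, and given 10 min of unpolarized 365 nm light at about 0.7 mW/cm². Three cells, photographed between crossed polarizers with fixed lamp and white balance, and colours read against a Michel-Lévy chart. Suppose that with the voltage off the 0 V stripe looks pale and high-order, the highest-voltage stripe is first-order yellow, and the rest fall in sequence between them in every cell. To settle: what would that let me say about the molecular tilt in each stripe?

I'll start with the expected scale. E7 has a birefringence of about 0.22, so a flat-lying 12 µm layer gives roughly 2600 nm of retardation, which should look pale and high-order. First-order yellow is roughly 300–450 nm, about a seventh of that.

Could curing have caused the drop by disordering the molecules? It would have to remove about 85% of the birefringence, and do so progressively with voltage. A network of about 4.5% RM257 normally templates the existing alignment, and the 0 V stripe received the same exposure yet remains high-order. Some relaxation after switching off is likely, but that only means I am reading the retained tilt, which may be smaller than the tilt during curing.

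The Michel-Lévy chart was made for mineral sections with modest dispersion and one optical orientation through their thickness. E7 is more birefringent in the blue, which shifts the hues, and pale high orders are hard to read anyway. That limits my precision, but it could hardly confuse first-order yellow with the fifth order. My molecules also stay flatter near the rubbed surfaces and stand up more in the middle, so each colour represents an average through the gap. Different depth profiles could give the same colour.

I could therefore say that the retained average tilt rises with writing voltage, reproducibly across the cells. Assuming the usual untwisted rubbing, the 0 V stripe is consistent with lying nearly flat. Using indices of about 1.52 and 1.74, the yellow stripe is equivalent to a uniform tilt of roughly 65–70° from the glass, with its centre steeper and its surfaces flatter. The other stripes rank in between. For the display, I would label them with approximate retardations and describe any angles as effective averages.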